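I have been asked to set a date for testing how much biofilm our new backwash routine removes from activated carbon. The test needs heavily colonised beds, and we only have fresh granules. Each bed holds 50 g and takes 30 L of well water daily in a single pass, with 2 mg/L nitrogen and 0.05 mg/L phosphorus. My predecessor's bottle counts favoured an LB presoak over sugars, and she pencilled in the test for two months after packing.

Before I book anything, I need to know what will feed these beds. Her bottles held one filling of well water, so cells on sugar probably exhausted the phosphorus, while LB supplied its own. My beds get new minerals all day.

I should therefore add up delivery as concentration × flow × time ÷ dry mass. Over eight days, each gram sees 4.8 L, which brings 9.6 mg nitrogen and 0.24 mg phosphorus. Consuming 10 mg of substrate carbon takes about 1.2 mg and 0.26 mg respectively. Phosphorus is close enough, since that demand assumes everything is eaten.

So I will adsorb 24 mg sucrose per dry gram, rinse and pack. It stays on the granules, and I expect several times the biofilm that LB would give.

Her date has to move too. By two months, the beds would probably resemble untreated carbon. I will book day eight and count cells beforehand against an unloaded bed, because the timing is approximate. My report must say that we backwashed a young, low-diversity biofilm.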